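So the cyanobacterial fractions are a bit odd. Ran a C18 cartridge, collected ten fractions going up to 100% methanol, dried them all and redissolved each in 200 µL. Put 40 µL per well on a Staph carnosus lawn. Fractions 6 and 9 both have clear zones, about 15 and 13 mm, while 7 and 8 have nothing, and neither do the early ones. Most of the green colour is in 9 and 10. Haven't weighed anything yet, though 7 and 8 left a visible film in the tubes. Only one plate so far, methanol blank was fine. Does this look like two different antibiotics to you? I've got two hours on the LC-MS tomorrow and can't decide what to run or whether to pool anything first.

Two different active compounds is a reasonable bet, but don't pool anything. Fraction 9 could well be free fatty acids or chlorophyll breakdown products, which often inhibit Gram-positives, so 6 is the more promising lead. The films in 7 and 8 may just be inactive material, or one compound may span 6 to 9 and peak there. A hydrophobic peptide can lose its zone at high loading, though whether that applies to your fractions is uncertain.

1. Today, repeat 5 to 10 on a fresh lawn, using 20 µL each to conserve sample. Add 7 and 8 diluted 1:10, 1:100 and 1:1000 in methanol, at the same volume. Zones only after dilution would mean they were overloaded. Also spot 5 µL directly, in case 7 and 8 are active but diffuse poorly.
2. Dilute 5 µL of each twentyfold in methanol and centrifuge it for LC-MS.
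3. Run a blank, then 6, 5, 7, 8, 9, 10 and another blank. At 12 minutes each, that leaves time for one rerun. Use C18 with 10 to 100% acetonitrile, 0.1% formic acid and a strong final wash. Collect m/z 150 to 2000 in both polarities, with UV and automatic MS/MS if available. If time runs short, drop 5 and 10.
4. Look for peaks enriched in 6 or 9 over their neighbours. Different candidates support two compounds, while a shared peak strongest in 7 and 8 suggests one, if their dilutions inhibit. In 9, negative ions at 253, 255, 277 or 279 suggest fatty acids, and positive 593 suggests pheophorbide a.

Search the candidate masses in CyanoMetDB, then confirm which peaks are active by collecting and assaying HPLC fractions.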